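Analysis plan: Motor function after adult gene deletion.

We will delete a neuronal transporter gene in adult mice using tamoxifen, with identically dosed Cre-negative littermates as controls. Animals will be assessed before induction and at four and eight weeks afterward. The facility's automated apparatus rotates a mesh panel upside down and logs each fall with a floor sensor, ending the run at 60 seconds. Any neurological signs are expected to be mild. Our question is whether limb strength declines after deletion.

Rationale. The sensor cannot distinguish active climbing from motionless hanging by hooked hind paws and a wrapped tail. Weak mice can therefore log normal times, and neither high power nor a narrow confidence interval for latency would exclude a large deficit. Because affected animals are unavailable for a pilot, every visit will include both mesh and rod tests.

1. We will film mesh runs with paws and tail visible. A blinded scorer will record time moving, hind paw hooking and tail wrapping for comparison between groups.

2. We will secure a metal rod, 3 mm across and about 90 cm long, between two posts roughly 60 cm above padding. It is too narrow to walk on, so a mouse must raise its hindquarters and inch along underneath to escape.

3. Each mouse will grasp the rod and be released for three trials of at most 60 seconds. We will record fall time, hind paw placement, travel and arrival at a post. Arrival will count as success, never as a short hang.

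4. At each visit we will compare groups trial by trial, since controls may improve with practice while affected mice do not. We will use Welch's test to allow unequal variances. If successes are common, we will instead treat them as censored at 60 seconds in a time-to-fall analysis.

5. We will verify that most practiced controls manage the rod and that time differences agree with the footage, where impairment should appear as dangling by the forelimbs. Beam foot slips will provide a cross-check. Good rotarod scores will not overrule a deficit.

Limits. Support for this approach comes from a single line and qualitative observations of compensation, which step 1 will check here. Rod performance also depends on coordination and trunk control, so we will not attribute failure solely to muscle force. If a visit yields only similar mesh latencies, we will report that compensation or the cutoff could conceal weakness and leave strength unresolved.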